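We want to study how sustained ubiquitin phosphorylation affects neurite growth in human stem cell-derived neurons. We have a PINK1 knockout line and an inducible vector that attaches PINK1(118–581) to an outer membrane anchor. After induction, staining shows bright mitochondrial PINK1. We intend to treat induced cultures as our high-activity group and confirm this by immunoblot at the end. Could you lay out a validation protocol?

Validate before measuring neurites, because your induced group may have no detectable activity. Anchored PINK1 can be abundant without giving phospho-ubiquitin or phospho-Parkin, probably because it bypasses the TOM import complex. Neither bright staining nor reports of Parkin recruitment predict phosphorylation.

1. Change the route. Use wild type or a fusion with an HSP60, OTC or F1-ATPase beta presequence. These still need depolarization, so your growth experiment will need treatment-matched controls. Avoid using PINK1 residues 1–34 as the leader, since they support import without activation.

2. Restore everything from Ile111 onward. Starting at 118 cuts into the predicted helix at 111–135 that packs against the C-terminal extension, so changing the route alone is unlikely to help.

3. Express wild type, kinase-inactive D384A, anchored 111–581 and HSP60-targeted 111–581 at controlled levels in knockout neurons. The matched fusions isolate the effect of targeting.

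4. Compare vehicle with 10 µM CCCP, starting at three hours. Confirm depolarization by OPA1 cleavage and import by basal PINK1 cleavage.

5. Blot mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin separately. Divide each by a mitochondrial loading control, then by the corresponding value for depolarized wild type.

6. Interpret the patterns once the controls work. Plentiful uncleaved protein without phospho-ubiquitin is expected for the anchor. Normal accumulation and phospho-Ser228 without phospho-ubiquitin suggest faulty substrate recognition. Reduced accumulation with neither phosphorylation signal suggests a catalytic or helix interface defect. On blue native PAGE, interface defects deplete the roughly 700 kDa PINK1–TOM complex more than D384A does.

7. Check the anchor prediction in your own neurons. It rests on limited immunoblot evidence, other groups' results are mixed, and weak activity remains possible. If you see a signal, titrate the inducer and compare phosphorylation with Parkin recruitment, which high expression or feedback might amplify.

Assign your high-activity group only after measuring its phospho-ubiquitin.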